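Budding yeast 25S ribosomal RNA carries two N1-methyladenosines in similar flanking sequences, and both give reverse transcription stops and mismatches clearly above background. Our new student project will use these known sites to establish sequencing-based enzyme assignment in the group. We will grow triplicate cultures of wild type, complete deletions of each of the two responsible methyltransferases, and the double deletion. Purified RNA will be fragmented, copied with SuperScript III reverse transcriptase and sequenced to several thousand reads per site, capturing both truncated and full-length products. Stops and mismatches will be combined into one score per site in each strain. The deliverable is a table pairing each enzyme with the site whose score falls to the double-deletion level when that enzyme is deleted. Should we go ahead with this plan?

The similar flanking sequences raise the question of whether one enzyme could take over the other's site after a deletion. If it did, that site would keep its signal in both single mutants and lose it only in the double. However, these enzymes, Rrp8 and Bmt2, act on different folded regions of the assembling large subunit, and each is required for its own site. Local resemblance does not make them interchangeable, and your four strains would expose any overlap anyway.

Old methylated ribosomes could also linger after their enzyme is gone, since ribosomal RNA is very stable. But each division halves their share, and growing a colony from one deletion cell takes over twenty divisions. That leaves less than a millionth of the original material. Deletion may disturb ribosome assembly too, but a modest indirect dip at the other site would not meet your requirement of falling to the double-deletion level.

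Once the RNA is extracted, N1-methyladenosine can rearrange under heat and alkali to N6-methyladenosine, which reverse transcriptase reads almost silently. Some loss during fragmentation would lower the signal in all similarly handled samples that carry the mark. It would not selectively erase one site in one genotype across three cultures, and both sites already give signals clearly above background.

Then there is the way SuperScript III divides its response between stopping and misreading, which varies with context and reaction conditions. You capture both outcomes and compare each site with itself, while the double deletion supplies the background from structure and breakage. At three thousand reads, the sampling standard error of a proportion is below one percentage point, small beside the loss of a clear signal. The score need not equal the true methylated fraction to support an assignment.

Go ahead as planned. I am confident that this design can pair each enzyme with its site, and it suits a student establishing the method.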